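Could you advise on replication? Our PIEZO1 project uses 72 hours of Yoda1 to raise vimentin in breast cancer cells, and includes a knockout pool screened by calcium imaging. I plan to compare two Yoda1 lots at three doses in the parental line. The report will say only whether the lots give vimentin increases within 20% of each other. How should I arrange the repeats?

A treatment lasting days, beside a target check lasting minutes, raises the possibility that the compound has slower routes of action. Labs get mixed results here: Yoda1's late effects often vanish with PIEZO1, but can partly persist after the calcium response is lost. Anyone attributing vimentin to the channel must therefore check that endpoint in the knockout.

Your report, though, asks only whether two bottles produce the same increase. Other routes may well contribute, but the lots either agree or differ regardless.

Go ahead in parental cells. Put both lots and vehicle on each plate, start with three independent experiments, and compare lots within each experiment. Accept them as equivalent if the confidence intervals fall inside your margin.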